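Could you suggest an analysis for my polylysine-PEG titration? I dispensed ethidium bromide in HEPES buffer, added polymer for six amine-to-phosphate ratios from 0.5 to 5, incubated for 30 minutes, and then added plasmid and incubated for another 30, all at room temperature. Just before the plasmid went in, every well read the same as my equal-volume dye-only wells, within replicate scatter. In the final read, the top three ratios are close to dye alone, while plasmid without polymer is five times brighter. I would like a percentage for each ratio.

Each reading contains a background from unbound ethidium, and the right blank is the one that reproduces it. Some polymers lower that background. Preliminary evidence puts the loss near 25% for PNIPAm-graft-PEG-block-polylysine, enough to hide accessible DNA unless you subtract a polymer-plus-dye blank at each concentration.

Your read before adding plasmid settles this. Those wells contained polymer and dye (P) at every dose, and they matched dye alone (B). The quenched fraction, 1 − P/B, is therefore zero within error, and you can proceed normally.

1. From the final read, average dye alone (B), plasmid with dye (D) and each set of complexes (S).
2. Calculate 100 × (S − B)/(D − B), and plot it against ratio with the replicate spread.
3. Check that the top three ratios form a plateau. Values near zero there do indicate nearly complete dye exclusion.
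4. Label the axis as relative dye accessibility. Use a retardation gel to confirm binding, and light scattering if you also want to describe compactness.

You do not need to repeat the plate.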